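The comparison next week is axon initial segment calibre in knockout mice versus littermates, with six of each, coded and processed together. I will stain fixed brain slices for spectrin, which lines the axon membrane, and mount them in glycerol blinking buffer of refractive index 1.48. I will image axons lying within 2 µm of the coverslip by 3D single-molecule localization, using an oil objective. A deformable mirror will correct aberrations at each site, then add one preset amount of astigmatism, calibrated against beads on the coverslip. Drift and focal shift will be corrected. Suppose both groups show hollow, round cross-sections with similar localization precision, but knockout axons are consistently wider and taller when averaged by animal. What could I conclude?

Height is the more vulnerable measurement, because it is inferred from spot shape using beads that sit on the coverslip. Aberration grows with depth when the sample and oil differ in refractive index. Here the difference is only about 0.04 over at most 2 µm, giving an optical path error on the order of 80 nm, much of it simple defocus. The mirror and focal shift correction address this, and any residue should be small and shared by both groups. Width comes from lateral positions and hardly depends on that calibration.

Movement during acquisition could smear an outline, as could a change in blinking as the buffer ages. Drift is corrected, however, and localization precision is similar between groups. Blur would mainly thicken the ring and fill its centre, whereas a larger hollow ring requires the labelled wall itself to lie further out. Resetting the mirror at each site could introduce some scatter, but with coded samples and fixed astigmatism it has no evident way to enlarge one genotype in both directions.

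The tissue also changes as it is fixed and equilibrates with glycerol, so absolute diameters may differ from those in life. Processing the groups together makes this largely a common effect. Flattening against the coverslip would make axons wider but shorter, and oblique sections would stretch one axis, neither of which fits round profiles enlarged in both dimensions. Finally, axons from one mouse are not independent, but averaging by animal correctly makes the comparison six against six.

None of these risks offers a convincing alternative explanation, and the comparison can go ahead as planned. Provided the difference is clear relative to the variation among animals, it would support, with good confidence, the conclusion that the knockout has a larger axon initial segment calibre, measured at the spectrin lining in fixed tissue from the sampled region. Whether the gene acts directly on that scaffold, and whether firing is altered, would remain separate questions.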